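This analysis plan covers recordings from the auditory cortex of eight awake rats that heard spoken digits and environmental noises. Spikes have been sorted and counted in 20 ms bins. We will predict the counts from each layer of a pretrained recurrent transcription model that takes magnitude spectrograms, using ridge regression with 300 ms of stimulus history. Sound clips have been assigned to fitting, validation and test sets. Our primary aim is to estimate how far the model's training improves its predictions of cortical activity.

The primary outcome will be the trained model's test correlation minus the mean for five default-initialized instances. These will share its fixed preprocessing but inherit no weights or normalization statistics. Permuted trained weights will not serve as the reference, because permutation can erase stimulus information that an untrained model retains and so overstate the improvement.

Before computing the outcome, we will apply the identical regression to the model's magnitude spectrograms. Early untrained layers should score approximately as well. A large shortfall will halt the analysis while we examine the control for saturated or inactive units.

Beside the outcome we will report the best spectrogram regression, selected on validation clips from candidates including log-mel and a cochleagram. Untrained layers may legitimately trail this baseline, because their input is uncompressed.

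Any permuted model will address only whether the trained weight distribution suffices for prediction. Its difference from the default-initialized models will be listed separately as an effect of the control. That effect has been little studied across architectures, so we assume no size for it.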